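On the floor of a migration well lie cells that crossed the porous membrane above and then fell off. The usual count includes only those still clinging to its underside, so a drug that loosens attachment can seem to block migration. More generally, when recovery depends on how firmly something is held, comparing recovered amounts partly compares that grip.

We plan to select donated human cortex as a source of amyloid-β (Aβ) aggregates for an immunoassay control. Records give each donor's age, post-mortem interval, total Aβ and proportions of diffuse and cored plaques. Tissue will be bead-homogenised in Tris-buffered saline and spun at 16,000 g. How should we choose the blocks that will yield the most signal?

The supernatant, like the membrane, shows only part of the population, although here it is the firmly held material that should go uncounted. Dense cores mostly sediment, so ranking by total Aβ could pass over the most productive donors.

In aged mice, a line with rapidly aggregating Aβ and loose deposits can give the most signal at 16,000 g despite having less total Aβ, probably because homogenisation disperses its plaques. At 100,000 g it falls to last. Whether human cortex does this is only a suspicion. Pilot both diffuse-rich and core-rich blocks, spin half of each supernatant at 100,000 g, and titrate both halves with your own antibodies. A lead that vanishes on the harder spin would support the suspicion. Choose by supernatant volume times usable dilution, at the force you will actually use.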